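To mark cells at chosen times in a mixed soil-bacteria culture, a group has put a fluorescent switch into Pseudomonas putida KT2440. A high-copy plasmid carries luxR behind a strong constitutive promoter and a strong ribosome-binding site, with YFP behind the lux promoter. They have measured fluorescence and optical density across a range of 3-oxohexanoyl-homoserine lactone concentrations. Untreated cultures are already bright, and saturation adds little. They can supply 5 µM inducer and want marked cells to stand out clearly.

Such curves arise because the promoter responds to the amount of active regulator, and a ligand-free activator can retain slight activity. Let A be total LuxR, scaled to promoter affinity, let f be its ligand-bound fraction, and let ε be the small relative activity of the unbound form. In a simplified model, the activating input is x = A[f + ε(1 − f)], and output is Vx/(1 + x), where V is the capacity to make YFP.

The baseline is then b = VεA/(1 + εA), and the plateau is a = VA/(1 + A). When A is enormous, extra LuxR cannot lift the plateau and only adds leak. Conversely, A can fall a hundredfold or more, sharply lowering b, while still filling the induced promoter. If the surplus was draining resources, V rises too, although that mechanism is unconfirmed. A smaller pool needs a larger bound fraction, so the half-maximal dose, EC50, increases. With abundant inducer, very weak translation is therefore the place to start.

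1. Delete luxR to test the model. Background that survives points to the reporter promoter or readthrough instead.

2. If the background vanishes, give luxR a ribosome-binding site with about 1% of the present strength. Build a weaker version too, using an inefficient start codon, and hold YFP translation strong and constant.

3. Collect full dose responses for both and the parent. Fit background-corrected fluorescence per optical density to S = b + (a − b)c^h/(EC50^h + c^h), with dose c and Hill coefficient h. Compare a and b individually.

4. Select the greatest S(5 µM)/b, provided the baseline is resolved from autofluorescence.

5. Require EC50 × 19^(1/h) ≤ 5 µM for a 95% response, and stop weakening at that limit or when contrast stops growing.

This guidance rests on BjaR in E. coli, and nominal part strengths may differ between hosts. The three curves will show whether it holds for LuxR in P. putida.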